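Read hastily, a larger patch of slow-growing mutant cells in a fly's developing wing means that a treatment rescued them. But these cells cover more tissue in females, for unknown reasons, so a sample with extra females can mimic rescue. My note to myself is that comparisons mislead whenever their membership changes unnoticed.

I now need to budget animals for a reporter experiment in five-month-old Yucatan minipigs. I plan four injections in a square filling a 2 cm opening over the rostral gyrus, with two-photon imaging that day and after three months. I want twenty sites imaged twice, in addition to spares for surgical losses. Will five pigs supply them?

My arithmetic assumes that the same members turn up in both samples. If one class drops out, I get fewer observations and an average tilted toward the remainder. Position in the opening is my equivalent of sex, although here growth does the selecting. I could end up with only ten paired sites and blame the reporter for the rest. More pigs would not remove that bias.

What I have to know about these animals is that the remodeling skull hides lateral cortex within 1–3.5 months and leaves medial cortex in view. I will replace the square with a front-to-back row in the medial half, clear of the sinus, and budget from however many sites fit there. I will also photograph the vessels, so that I can trace any absent site under the lateral rim and uncover it before calling it a failure.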